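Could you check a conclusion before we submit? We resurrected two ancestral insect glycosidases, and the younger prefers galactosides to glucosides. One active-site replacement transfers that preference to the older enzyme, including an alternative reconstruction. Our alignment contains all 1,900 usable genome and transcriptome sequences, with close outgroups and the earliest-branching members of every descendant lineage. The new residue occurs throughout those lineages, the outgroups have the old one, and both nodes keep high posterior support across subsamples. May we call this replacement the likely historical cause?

Yes, you may. A historical claim needs evidence that the replacement has the effect and evidence that it occurred on that branch, and you have both.

Such claims go wrong when a handful of descendants stand in for large groups. If those species acquired a potent residue independently, the reconstruction can mistake their separate gains for a single ancient one. Mutagenesis will not reveal the error, since the residue works whenever it arose.

Your alignment already contains the sequences that would expose this. Later gains would leave early-branching descendants without the residue and confine it to separate nested clades. Instead, it runs throughout the descendants, the close outgroups lack it, and the assignment survives subsampling. That distribution supports one origin, and it matters more than the sequence count itself.

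Go ahead with the usual presentation. Show the residue on the tree, give its posterior probabilities at both nodes, and report the kinetics for the ancestors and mutants. State that the replacement probably arose on this branch and caused the change in sugar preference. No further sampling is needed.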